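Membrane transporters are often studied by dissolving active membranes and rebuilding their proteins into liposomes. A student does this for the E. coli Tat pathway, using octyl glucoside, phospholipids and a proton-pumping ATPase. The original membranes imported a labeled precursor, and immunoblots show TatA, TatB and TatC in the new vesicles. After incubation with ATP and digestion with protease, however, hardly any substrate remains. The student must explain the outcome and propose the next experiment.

A quick verdict that the detergent ruined the translocase would blame the wrong component, because Tat can function after exposure to octyl glucoside.

**1. What is the likelier explanation?**

The proteins were recovered without enough MPIase. This glycolipid appears to bring precursors to the membrane, and its water-loving glycan probably explains its loss during reconstitution. Even an extract of active membranes needs purified E. coli MPIase added back. The source strain should also retain native control of cdsA, so that MPIase can rise when TatABC is overproduced.

**2. What should the next experiment be?**

Begin with 13 mg of E. coli polar lipids, sonicated at 20 mg/mL in pH 7.5 buffer containing 50 mM HEPES-KOH and 1 mM dithiothreitol. Hold them on ice with 5% octyl glucoside for 15 minutes. Working at 4°C, stir with 200 mg of Bio-Beads SM-2 for half an hour, add 1 µM F0F1 and titrated extract, and mix for three hours or longer. Collect the bead-free vesicles at 170,000 × g for an hour.

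The decisive step is fusion with liposomes bearing MPIase and dioleoylglycerol. Donors supplying one fifth of the phospholipid need 25% of each to deliver a final 5%. Take the mixture through freezing, thawing and sonication three times, then through a 0.4 µm extrusion filter.

Allow 45 minutes at 37°C with radiolabeled precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. Destroy external substrate with 0.5 mg/mL proteinase K (25°C, 20 minutes), and recover the remainder with trichloroacetic acid.

**3. What would count as success?**

Success is a small but reproducible protected-to-input ratio after loading correction. Precursor-sized protein belongs in the numerator, since demanding cleavage can hide real transport. The signal should fall away if donors lack MPIase, if TatABC or F0F1 is absent, if the signal carries twin lysines, or if protonophore or detergent is present. With support limited to one laboratory and two substrates, the student needs these controls.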